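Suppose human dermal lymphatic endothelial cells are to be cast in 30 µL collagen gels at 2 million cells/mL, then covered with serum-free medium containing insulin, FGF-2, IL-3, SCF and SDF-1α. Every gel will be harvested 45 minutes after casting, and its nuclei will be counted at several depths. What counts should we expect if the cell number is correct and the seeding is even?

Multiply density by volume: 2 million cells/mL times 0.030 mL gives 60,000 cells per gel. Assuming uniform mixing, each third of the volume should hold about 20,000.

Over days, lymphatic cells on these five factors form mostly cords, so cultures meant to yield open tubes get forskolin, IBMX, SB239063 and tubacin from the first feed. These counts, however, are settled at 45 minutes, and later tube formation never enters the calculation. Use the planned medium without the drugs, and compare the counts with those expected values.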